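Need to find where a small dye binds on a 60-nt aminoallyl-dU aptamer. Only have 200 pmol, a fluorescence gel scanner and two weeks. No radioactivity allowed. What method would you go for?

I'd use DMS footprinting with and without the dye, read out with a fluorescent end label. It needs only 1 to 2 pmol per lane and fits comfortably into two weeks.

Label about 50 pmol at the 3′ end with terminal transferase and a fluorescent ddNTP spectrally distinct from your dye. Avoid NHS esters, which would label the aminoallyl groups. Gel-purify and check that it still binds.

Fold at about 50 nM in binding buffer, preferably without Tris, and add dye from zero to ten times the Kd, keeping it in excess at the top and the solvent constant. In a fume hood, treat with 0.2% DMS for about two minutes, quench with mercaptoethanol and precipitate. Cleave in 1 M piperidine at 90 °C for 30 minutes, dry and run on a 15% denaturing gel. Aim to leave 70 to 80% uncut.

Include a G ladder and no-DMS lanes with and without dye, since dye photochemistry could add cleavage. Keep samples dark. Expect bands at aminoallyl-dU as well as G in the DMS lanes, including the ladder. Count both when numbering, or you'll misplace the site, but score protection only at G. If assignments are unclear, compare with the same sequence made with thymine.

Look for dose-dependent changes, remembering that these can also reflect refolding. DMS mainly reports guanines and can miss dye stacked on an already protected quadruplex, so try nuclease S1 or DNase I if nothing changes. Confirm the site with two or three mutants or truncations, ordering the templates now.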